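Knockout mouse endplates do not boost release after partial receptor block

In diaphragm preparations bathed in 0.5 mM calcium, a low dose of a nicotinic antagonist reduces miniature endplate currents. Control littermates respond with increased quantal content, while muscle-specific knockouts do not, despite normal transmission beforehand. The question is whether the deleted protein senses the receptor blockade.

Retest at physiological calcium, around 1.5 mM, before assigning a sensing role. Low calcium can prevent a normally triggered response from appearing. That evidence comes from one fly pathway, so check it directly in mice. Keeping magnesium steady, voltage-clamp both genotypes with and without antagonist, and calculate quantal content as mean evoked current over mean miniature current. Also apply antagonist in low calcium, then raise calcium and measure immediately. Full compensation argues against a sensing defect, although very rapid induction after the change could hide one confined to low calcium.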